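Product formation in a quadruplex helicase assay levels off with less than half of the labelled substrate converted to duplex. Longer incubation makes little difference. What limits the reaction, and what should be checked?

My best bet is that the opened quadruplex refolds before the trap catches it, and ATP or active enzyme runs out before repeated attempts finish the job. A resistant substrate population is the other main possibility.

First inspect your native gels. Intramolecular quadruplex typically runs ahead of the duplex and intermolecular quadruplex behind it. If both are present, plot each band as a fraction of the whole lane over time, with and without enzyme. A very stable intramolecular fold may stay intact while the intermolecular form supplies all the product, so judge its unfolding by loss of its own band.

Split a reaction at the plateau, make one addition to each portion, and follow them for 20 minutes beside a buffer control.

- If more trap helps, titrate it from 2-fold to 20-fold over substrate, with matching enzyme-free controls. Too much can sequester the helicase or open the quadruplex unaided.
- If fresh ATP with equimolar magnesium helps, include a regenerating system, such as 10 mM creatine phosphate with creatine kinase.
- If fresh enzyme helps, it is dying or staying bound to trap or product. Use more, with 0.1 mg/mL BSA and fresh DTT.

If even all three together do nothing, suspect a resistant fold or missing loading tails. If multimers persist, reanneal below 1 µM, and gel purify if needed. If the intramolecular band persists, confirm activity on a two-tetrad quadruplex.

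Also heat and slowly cool substrate with excess trap to establish the maximum obtainable duplex, since damaged strands or free label can lower that ceiling. Run this standard through your stop solution and gel to confirm that the product survives. Finally, make sure the trap cannot pair with the loading tail, which would block enzyme entry.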